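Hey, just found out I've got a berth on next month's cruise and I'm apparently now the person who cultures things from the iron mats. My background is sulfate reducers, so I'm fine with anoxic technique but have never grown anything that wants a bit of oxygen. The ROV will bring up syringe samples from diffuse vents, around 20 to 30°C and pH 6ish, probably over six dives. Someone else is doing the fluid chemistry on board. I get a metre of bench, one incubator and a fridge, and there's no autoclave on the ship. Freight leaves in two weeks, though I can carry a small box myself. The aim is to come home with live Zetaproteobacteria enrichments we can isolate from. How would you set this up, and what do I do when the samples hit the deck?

I'd use liquid enrichments in Petri dishes with zero-valent iron (ZVI), backed up by FeS gradient tubes. Plates are quick at sea and lead straight into dilution to extinction, while tubes travel better and let cells choose their oxygen level.

Sterilize everything ashore, and declare the chemicals now.

- Freight 5 L of artificial seawater medium with ammonium, phosphate and trace minerals, 200 small dishes, preweighed ZVI (dry-heat sterilized), gastight boxes, microaerobic sachets such as CampyGen, and plenty of disposables.
- Make about 60 gradient tubes shortly before sailing, with an FeS plug in 1% agarose under medium containing 0.15% low-melt agarose. Buffer both media with 10 mM bicarbonate, gassed with CO2 to pH 6.5.
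- Carry those tubes and your vitamins, airline rules permitting. Practise beforehand with Mariprofundus ferrooxydans if you can borrow it.

Ask the pilots for the fluffy top centimetre of mat in visible flow, and process two samples per dive within a few hours.

- Let the floc settle and transfer it gently with a wide-bore pipette.
- Make four tenfold dilutions and inoculate duplicate plates, each with 10 mL medium plus vitamins and about 50 mg ZVI. Box them with a sachet, replacing it at every opening.
- Inoculate four tubes per sample with 10 to 50 µL, drawn up through the overlay, leaving air above.
- Incubate at 25°C in the dark, secured against rolling. In rough weather, use vented culture flasks instead of plates.
- Refrigerate spare mat for a second attempt ashore, preserve some for DNA, and get the matching chemistry.

Leave out your usual reductants and organics, and run uninoculated controls, because everything rusts. Look for fluffy flocs or sharp bands after three to seven days, and confirm cells by microscopy if possible, since some Zetaproteobacteria make no stalks. Transfer the most dilute positives promptly, bring them home cool in sealed tubes with some headspace, and subculture on arrival.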